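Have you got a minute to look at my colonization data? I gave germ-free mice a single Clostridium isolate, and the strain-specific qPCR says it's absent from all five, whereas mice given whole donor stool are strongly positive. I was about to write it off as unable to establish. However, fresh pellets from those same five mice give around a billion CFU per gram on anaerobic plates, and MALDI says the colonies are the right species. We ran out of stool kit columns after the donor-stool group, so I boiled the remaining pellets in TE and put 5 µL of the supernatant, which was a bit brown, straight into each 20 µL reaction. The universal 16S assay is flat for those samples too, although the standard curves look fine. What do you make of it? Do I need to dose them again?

Don't dose them again. Your mice are almost certainly colonized, and the qPCR is inhibited. A billion CFU per gram should give a strong universal 16S signal, and brown fecal supernatant at a quarter of the reaction volume can easily block the polymerase. Clean standards wouldn't reveal that. Poor lysis may also contribute, since boiling is inefficient for Gram-positive cells and especially spores.

You can separate the possibilities on one plate:

- Run 2 µL of each lysate at 1:10 and 1:100 with both assays. Signal appearing on dilution indicates inhibition.
- Spike a mid-range standard into reactions containing the original 5 µL of lysate or water. A delayed or missing signal with lysate confirms inhibition, while matching Cq values point to poor DNA recovery.
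- Test a few recovered colonies with the strain-specific assay, alongside your inoculum stock, since MALDI only establishes the species.

For reportable numbers, extract fresh or frozen weighed pellets with bead beating and the same kit as the donor-stool group, keeping lysis identical between groups. If columns are weeks away, bead beating followed by magnetic bead cleanup works, provided you re-extract both groups. BSA at about 0.4 µg/µL in the reaction helps with residual inhibition.

Freeze a couple of pellets per mouse today. If the colonies are your strain, your plate counts already demonstrate colonization.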